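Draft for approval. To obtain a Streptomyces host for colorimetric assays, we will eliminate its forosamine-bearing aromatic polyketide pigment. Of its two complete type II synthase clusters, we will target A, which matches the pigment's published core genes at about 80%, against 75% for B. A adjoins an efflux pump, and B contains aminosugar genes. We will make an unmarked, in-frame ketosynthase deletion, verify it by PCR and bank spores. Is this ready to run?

Comments. Polar effects are the usual objection, but the in-frame design deals with those. My concern is that the target wins only on genes that every pathway of this type possesses. Small differences in such genes probably reflect evolutionary history more than the molecule produced. A has the better score, but B appears equipped for the pigment's unusual sugar. You could bank a perfectly verified mutant that is still coloured, and then mistake that for redundancy between the clusters.

The real source can be the worse match at every core gene. If B holds the decorating enzymes, assume first that it builds the entire pigment. This reversal isn't found consistently across labs, so check it in your strain:

1. Run tblastn across the genome with SpnO, SpnN, SpnQ, SpnR and SpnS. Look for complete hits grouped near a glycosyltransferase, and discount weak, scattered ones.
2. If they fall in B, make B the provisional target.
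3. Compare transcripts from A and B in pigmented and unpigmented cultures.
4. Delete the ketosynthase of the cluster whose expression accompanies colour.
5. Confirm by LC-MS that the pigment is gone and that complementation brings it back, then bank the deletion strain.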